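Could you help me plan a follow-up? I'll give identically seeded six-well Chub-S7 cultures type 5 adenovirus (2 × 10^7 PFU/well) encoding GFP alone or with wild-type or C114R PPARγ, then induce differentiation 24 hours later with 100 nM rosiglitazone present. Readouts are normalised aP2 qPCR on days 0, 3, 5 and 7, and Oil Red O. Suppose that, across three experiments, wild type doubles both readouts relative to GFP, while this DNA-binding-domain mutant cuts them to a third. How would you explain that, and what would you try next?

The likeliest explanation is that C114R acts as a dominant negative, inhibiting the cells' own PPARγ. I would next test whether it does so by tying up partners that the normal receptor needs.

A merely inactive receptor should give results like GFP alone, so a fall to a third indicates interference. Adenoviral infection can affect differentiation, but all three groups receive the same dose, and wild type enhances differentiation under those conditions. Agreement between aP2 and lipid staining also shows that the effect extends beyond one transcript.

C114R removes a zinc-coordinating cysteine, which should disrupt DNA binding while leaving the ligand-binding domain intact. The mutant is therefore unlikely to block response elements directly, but it could still bind rosiglitazone, RXR and coactivators, holding those proteins in unproductive complexes.

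To test this, compare C114R with two double mutants, one also defective in coactivator binding through helix 12 and the other in RXR dimerisation. Confirm similar protein levels by immunoblot, then repeat your differentiation assay. If either second mutation returns both readouts towards the GFP level, that interaction is needed for inhibition. Co-immunoprecipitation, and rescue with extra RXR or coactivator, would strengthen the case.

Include a titration of mutant against a fixed amount of wild type on a PPAR-responsive reporter. Inhibition at roughly equal protein levels would suggest that the mechanism could also operate in a heterozygous carrier.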